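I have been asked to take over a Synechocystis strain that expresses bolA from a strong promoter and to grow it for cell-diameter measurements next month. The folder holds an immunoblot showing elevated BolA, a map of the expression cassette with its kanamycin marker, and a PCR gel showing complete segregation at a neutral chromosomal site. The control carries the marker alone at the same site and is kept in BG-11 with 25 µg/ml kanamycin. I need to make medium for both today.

Strong expression of a shape regulator makes me stop and think about the kanamycin. When such a gene sits on a replicating plasmid, the strain may last at only about a tenth of the control's dose. The likely reason is that stronger selection favors cells with more plasmid copies, which then make a lethal amount of protein. For a strain like that, I would titrate down to a few µg/ml and watch for lysis over several subcultures.

This cassette is in the chromosome, though, and the gel shows that it is fully segregated. Every chromosome copy already carries it, and there is no plasmid whose copy number the antibiotic could push up. Lowering the dose would give me no control over BolA, so a dilution series would cost weeks for no benefit.

I will make one batch of BG-11 with the usual 25 µg/ml kanamycin and use it for both strains. Then I will inoculate replicate flasks at equal density, grow them under the same light, and measure diameters in exponential phase.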